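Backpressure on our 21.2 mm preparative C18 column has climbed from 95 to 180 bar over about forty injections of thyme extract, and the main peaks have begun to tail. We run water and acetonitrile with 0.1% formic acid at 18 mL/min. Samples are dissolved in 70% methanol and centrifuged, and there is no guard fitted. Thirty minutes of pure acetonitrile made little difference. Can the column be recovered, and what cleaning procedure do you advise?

There is a good chance of recovering it. Most likely, fines and precipitated extract have partly blocked the inlet frit, with waxes, chlorophyll and polymeric phenolics coating the top of the bed. Acetonitrile removes these poorly. A void is less likely, but would explain tailing that survives cleaning.

First, replace the column with a union and run at 18 mL/min to exclude blocked tubing or a blocked injector. If the column is responsible, check that the manufacturer permits backflushing, then reverse it and run straight to waste, bypassing the detector. Otherwise, wash forwards.

Assuming a 250 mm length, one column volume is roughly 55 mL. Start at 5 mL/min and watch the pressure, especially with viscous isopropanol. Run 300 mL of 10% methanol in water, 500 mL of methanol with 0.1% formic acid for the phenolics, and 500 to 1000 mL of isopropanol for the waxes and pigments. Warming to 40 °C helps. If green colour persists, use 300 mL of 1:1 dichloromethane and methanol, provided your seals and tubing tolerate it, followed by isopropanol again. Return through 300 mL of acetonitrile, restore the normal direction and equilibrate.

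Compare pressure at the same solvent composition as your original reading, and inject a standard such as rosmarinic acid. Something near 95 to 110 bar with a symmetrical peak means it has worked. If pressure stays high, ask the manufacturer about replacing the inlet frit. If pressure recovers but peaks still tail or split, the bed is probably voided or permanently fouled and needs repacking or replacing.

To prevent a repeat, fit a guard and pass the extract through a C18 SPE cartridge in 70% methanol, checking that your targets come through. Material soluble in that solvent can precipitate on meeting a watery mobile phase, so dilute towards your starting conditions as far as target solubility allows, let it stand, then centrifuge and filter at 0.45 µm.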